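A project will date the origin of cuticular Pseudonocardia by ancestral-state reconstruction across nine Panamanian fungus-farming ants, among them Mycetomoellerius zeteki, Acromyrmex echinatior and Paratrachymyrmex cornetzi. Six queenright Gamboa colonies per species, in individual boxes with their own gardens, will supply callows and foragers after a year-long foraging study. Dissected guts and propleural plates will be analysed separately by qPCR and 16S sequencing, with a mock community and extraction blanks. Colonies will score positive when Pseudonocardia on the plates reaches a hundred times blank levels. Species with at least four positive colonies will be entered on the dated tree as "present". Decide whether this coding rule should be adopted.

A hundredfold margin over extraction blanks makes reagent contamination an unlikely source of positives, and the mock community should expose a serious detection failure. Dissecting plates apart from guts limits confusion with swallowed bacteria, while sampling callows and foragers covers changes with worker age. The rule should describe these colonies reasonably well on the day they are sampled.

But is a colony kept in a box for a year interchangeable with its species in the forest? The tree needs the natural association. After a year, most or all sampled workers will have been reared in captivity, with altered food, humidity and pathogen exposure. A sparse natural population could dwindle. Conversely, a species that normally lacks Pseudonocardia could acquire it while housed near heavy carriers such as Acromyrmex echinatior.

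Do individual boxes and separate gardens exclude that? They limit direct contact, but a foraging study involves repeated feeding and handling, with opportunities for transfer on tools, substrate or arenas. Nor would separation stop an incidental environmental strain from flourishing indoors. Positive callows would show only that the bacterium now passes within the nest, and short 16S reads may not distinguish a resident strain from a neighbour's.

Would requiring four of six colonies help? It guards against sporadic accidents, but all six share a captive history and could shift together. With only nine tips, one wrongly coded species near a deep split could move the inferred origin to another node, or turn one gain into several. This is a risk rather than a demonstrated error, yet none of the listed controls measures it.

I would not adopt the rule for these captive colonies as it stands. Apply the same plate assay and threshold to workers taken directly from six wild Gamboa nests per species, using clean tools for each nest. Where field and captive results agree, enter that state. Where they disagree, enter the field state, and treat carriage found only in the boxes as evidence that the species can be colonised.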